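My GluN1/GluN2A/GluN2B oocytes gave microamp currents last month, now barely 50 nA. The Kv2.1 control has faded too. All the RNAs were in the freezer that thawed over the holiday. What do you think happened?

Most likely the RNA degraded during the thaw. Losing Kv2.1 as well points to something shared, and the NMDA receptor is especially vulnerable because it needs several intact transcripts. Run the stocks on a denaturing gel: smearing or weak full-length bands would confirm it, whereas absorbance can look normal in degraded RNA.

I'd remake them all from freshly linearized plasmid, which should have survived. Then inject old and fresh Kv2.1 RNA at equal doses into the same batch of oocytes and record after two days.

- If only fresh RNA works, discard the thawed stocks.
- If both are weak, suspect the oocytes, particularly if they are soft or leaky. Try another frog and check the incubator, which may also have failed over the holiday.
- If new oocytes also express poorly, check the injection volume by expelling a drop into oil, and borrow proven RNA. Your transcription reagents may be at fault.

Before transcribing, replace the kit if it shared that freezer. Store the new RNA in single-use aliquots at −80 °C, with a backup set elsewhere.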